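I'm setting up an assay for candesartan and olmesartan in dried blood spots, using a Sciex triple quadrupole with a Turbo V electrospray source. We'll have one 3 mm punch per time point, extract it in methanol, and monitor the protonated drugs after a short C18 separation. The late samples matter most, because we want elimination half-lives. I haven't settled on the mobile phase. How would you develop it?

With so little material, you depend on how efficiently the source makes ions, and you have yet to fix something that can strongly influence that. Knowing which ion to monitor doesn't tell you which additive produces most of it. Those preferences belong to particular compound classes and have to be found by experiment.

The customary pick for your protonated drugs would be 0.1% formic acid. It may look perfectly good at peak concentrations while leaving the late samples unquantifiable, so that you fit half-lives to an earlier, steeper part of the curve.

I would try 1 mM ammonium fluoride first. On a different source, the Jet Stream, it gives most sartans about ten times their formic acid response, well beyond the two- or threefold that one might assume. Phenoxy herbicides and perfluorinated acids, run as negative ions, see only a 20–40% difference. As the mechanism is unknown and the evidence is confined to that design, I can only suspect a benefit on yours.

To find out, make a standard dilute enough to stay linear with more than ten times the signal. Inject it repeatedly in each eluent, washing the system thoroughly between them and acquiring across the whole gradient. Work out the ratio of mean areas separately for the two drugs. Finally, spike blank blood spot extracts at decreasing concentrations, and choose the additive that keeps the weaker transition at a signal-to-noise ratio of 10 furthest down the series.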